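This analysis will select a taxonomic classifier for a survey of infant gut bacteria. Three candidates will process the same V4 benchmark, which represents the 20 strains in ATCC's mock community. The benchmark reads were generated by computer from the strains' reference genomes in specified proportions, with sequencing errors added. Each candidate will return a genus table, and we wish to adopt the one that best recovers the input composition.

Discarding this benchmark because of the ATCC name would waste a valid test. The physical whole-cell product can yield several times its stated Bacillus share across extraction methods, so kit comparisons need a second, independent mock. Our reads were simulated, however, and no cell preparation or extraction lies between the specified proportions and the data. We will therefore retain every genus, including Bacillus, compute Bray-Curtis dissimilarity between each output and the input read proportions, and adopt the classifier with the smallest value.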